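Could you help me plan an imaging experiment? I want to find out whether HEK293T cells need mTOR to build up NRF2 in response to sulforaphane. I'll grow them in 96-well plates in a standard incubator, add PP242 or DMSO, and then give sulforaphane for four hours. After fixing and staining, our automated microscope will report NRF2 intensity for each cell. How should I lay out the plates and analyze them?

Add other ways of inhibiting mTOR, above all Torin1. In HEK293T cells at normal oxygen, PP242 prevents drug-induced NRF2 accumulation, whereas Torin1, rapamycin, and serum and amino acid deprivation do not. Your two-arm layout could therefore make mTOR look essential when it isn't. Expect the same risk with imaging, though labs differ in what they find, so test your own cells.

1. Set up vehicle, your usual PP242 dose, 250 nM Torin1, 20–100 nM rapamycin, and serum and amino acid deprivation. Torin1 is the key comparison because it shares PP242's active-site mode of inhibition, while the last two can inhibit incompletely.

2. Give each arm four hours with and without sulforaphane. Keep oxygen constant and repeat on independent days.

3. Average background-corrected, whole-cell NRF2 intensity per well, normalizing every well on a plate to the same vehicle reference. Subtract the value without sulforaphane from the value with it, and compare each arm's induction with vehicle.

4. Blot matched wells for phospho-S6K1 and phospho-4E-BP1 to follow mTORC1, and phospho-AKT Ser473 to follow mTORC2. Losing these signals confirms inhibition, but doesn't show that it caused an NRF2 change.

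5. Titrate both active-site inhibitors until Torin1 lowers all three markers at least as far as PP242 does. Include Torin1 doses severalfold beyond the point where bands disappear, since an empty lane can conceal residual activity. PP242 probably affects NRF2 through another, unidentified target, but it might just suppress 4E-BP1 phosphorylation and NRF2 translation more fully. The titration helps separate these possibilities.

If PP242 alone blocks induction, report a probable off-target effect. If neither drug does despite near-complete marker loss, report no detectable mTOR requirement in this four-hour assay. If both block it as the markers fall, treat mTOR as a plausible cause and move on to genetic confirmation.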